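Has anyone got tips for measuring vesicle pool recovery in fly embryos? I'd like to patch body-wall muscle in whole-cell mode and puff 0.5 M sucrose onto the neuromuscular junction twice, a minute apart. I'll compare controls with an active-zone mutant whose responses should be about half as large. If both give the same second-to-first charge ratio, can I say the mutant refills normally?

Equal ratios could conceal a defect. In mouse hippocampal cultures deficient in synaptotagmin-1, -7 or both, access resistance (between pipette and cell) roughly doubles across sucrose pulses 40 s apart. It is an open question for fly muscle at your interval, but a similar rise should depress the ratio more in your larger control responses, making a slow mutant look normal.

Checking costs almost nothing. Null the pipette capacitance and add a 5 mV negative step 100 ms before each puff. The step divided by the transient's peak current estimates resistance. If it increases, puff isotonic saline on fresh preparations to see whether delivery or patch stability is at fault.

Compare the genotypes' resistance changes and their voltage errors, I × R, meaning current times uncompensated resistance. If errors take an appreciable share of the driving force V, try series resistance compensation first, readjusting before each puff. Also replace each current magnitude with I/(1 − IR/V), then subtract the plateau and integrate. Describe relative recovery at one minute as similar only if the genotypes still agree.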